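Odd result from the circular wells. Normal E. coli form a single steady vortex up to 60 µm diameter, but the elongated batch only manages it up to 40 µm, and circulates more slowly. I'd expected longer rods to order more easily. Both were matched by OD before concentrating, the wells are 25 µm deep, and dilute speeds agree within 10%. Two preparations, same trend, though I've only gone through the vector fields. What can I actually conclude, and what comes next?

You can conclude that the elongated preparations hold a single vortex over a smaller size range, but not yet that length is responsible. Longer rods align more readily, but alignment needn't produce steady circulation, and their collective flow can be weaker at equal volume fraction.

Watch the raw movies first, checking these possibilities in order:

- There may be fewer active swimmers. OD roughly tracks biomass rather than cell number, pellet recovery can differ, and dilute speeds often omit nonmotile cells. Measure counts, dimensions and motile fraction after concentrating, then match volume fraction.
- Cells may be sticking together. If you used cephalexin, it can strongly increase aggregation in strains expressing the adhesin Antigen 43, even when dilute swimming looks normal. The effect on circulation is uncertain, so compare clumping in both batches at your highest density and longest filming time. If the elongated cells clump, try a Δflu mutant, which lacks this adhesin, for both lengths. Check that it behaves like its parent untreated, and stays motile and dispersed when elongated.
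- Long cells may jam or stick to walls. Look for stationary clumps and cells approaching the 25 µm well depth in length. Shorter cells help with jamming, and BSA coating with wall sticking.
- Oxygen may be running out. If circulation fades after loading, image sooner and improve air access.
- PIV may be misreading aligned filaments. Track a few by hand and compare speeds.

Next, run both batches at three matched volume fractions in 40, 60 and 80 µm wells, filming at a fixed time after loading. Include an intermediate length if you can.

If adjusting density restores the 60 µm vortex, concentration probably explains the gap. If the limit falls steadily with length at matched density and motility, without clumping, you have good evidence for a shape effect. Note how the larger wells fail, too: multiple vigorous swirls suggest a smaller preferred vortex size, while stalling suggests jamming or weak driving.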